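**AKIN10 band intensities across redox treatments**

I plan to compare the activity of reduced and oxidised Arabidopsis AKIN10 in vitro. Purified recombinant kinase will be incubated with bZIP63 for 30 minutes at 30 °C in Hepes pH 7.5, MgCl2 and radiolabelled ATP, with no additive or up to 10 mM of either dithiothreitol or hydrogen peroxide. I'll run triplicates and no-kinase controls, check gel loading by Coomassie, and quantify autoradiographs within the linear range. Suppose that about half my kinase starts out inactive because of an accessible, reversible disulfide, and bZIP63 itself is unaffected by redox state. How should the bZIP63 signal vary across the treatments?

Let's follow the labelled phosphate. It starts on ATP, passes through active kinase and ends on bZIP63 as a stable phosphoester, which neither dithiothreitol nor peroxide should remove. Some goes onto AKIN10 itself or is released as free phosphate, and the gel separates these from the product, provided the two protein bands are resolved. Since bZIP63 is unaffected by redox state, we expect the same recovery in each lane.

Could we run short of substrate along the way? If the untreated reaction had already used much of the ATP or filled most bZIP63 sites by 30 minutes, doubling the active kinase would give less than twice the signal, even with a linear exposure. That requires substantial conversion, whereas recombinant AKIN10 is usually modestly active. A shorter time point would confirm that we have room.

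Next we should ask whether the kinase switches quickly enough. Millimolar dithiothreitol should open an accessible disulfide within minutes, so we lose only a little of the incubation. Peroxide at the top dose should oxidise accessible thiols on a similar timescale, although some label will be transferred first. It may also oxidise residues irreversibly, so inhibition at 10 mM needn't all reflect the disulfide.

We might also worry that plant cells use glutathione and thioredoxins instead of dithiothreitol. That matters for claims about regulation in the plant, but here we only need to reduce the bond in a tube, which dithiothreitol does well.

Taking the untreated bZIP63 band as 1, we expect the signal to rise with dithiothreitol and plateau near 2, as the inactive half is recovered. With peroxide it should fall below 1 in a dose-dependent way, probably leaving a faint band at 10 mM. The no-kinase lanes should be blank, and Coomassie loading should be equal throughout.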